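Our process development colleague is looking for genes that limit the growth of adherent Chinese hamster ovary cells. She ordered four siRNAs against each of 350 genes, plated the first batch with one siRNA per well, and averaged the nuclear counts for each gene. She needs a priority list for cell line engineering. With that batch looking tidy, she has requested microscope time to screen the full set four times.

The request comes to sixteen wells per gene, and most would buy little. Every siRNA carries its own off-target signature, which survives any number of reruns. Separating the four is also unnecessary for a priority list, since one well containing them all can score a gene as reproducibly as their average.

I recommend equal-part pools at her current total siRNA concentration, screened in two independent runs, for 700 wells instead of 5,600. She should take log2(count + 1), subtract the plate's library median, and divide by 1.4826 times the median absolute deviation of those wells. Provided most genes leave growth alone, the mean of the two scores gives her list. The savings belong in newly designed siRNAs for its leaders, because even a repeatable pool can mislead.

Reports on pooling conflict, and hamster cells may behave differently. Her first batch offers a check. She can rescreen it as pools with matching replication, correlate both versions with averaged siRNAs from another supplier, and bootstrap over genes. Only a clear advantage would justify keeping singles.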